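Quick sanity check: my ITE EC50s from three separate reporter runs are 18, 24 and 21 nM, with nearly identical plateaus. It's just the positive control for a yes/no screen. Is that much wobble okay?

Yes, that's very good agreement. Your EC50s average 21 nM with a CV of about 14%, and the highest is only 1.3 times the lowest. Twofold differences between runs are routine in cell reporter assays, and your matching plateaus show that the maximum response is stable too. You can start the screen without another run.

For the screening plates, I'd do the following:

- Use one ITE concentration on the plateau, probably 0.5 to 1 µM, where small shifts in potency barely affect the signal.
- Judge each plate by the separation between ITE and vehicle wells at matched DMSO. About eight wells of each and a Z' of 0.5 or better is plenty for a yes/no call.
- Freeze the DMSO stock in single-use aliquots, protect it from light and dilute it into medium on the day.

Keep the exposure time fixed, because ITE's apparent potency can fall with longer incubations. Repeat the full curve when you change stock, serum lot or cell batch, and look into it if the EC50 moves more than about threefold from 21 nM.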